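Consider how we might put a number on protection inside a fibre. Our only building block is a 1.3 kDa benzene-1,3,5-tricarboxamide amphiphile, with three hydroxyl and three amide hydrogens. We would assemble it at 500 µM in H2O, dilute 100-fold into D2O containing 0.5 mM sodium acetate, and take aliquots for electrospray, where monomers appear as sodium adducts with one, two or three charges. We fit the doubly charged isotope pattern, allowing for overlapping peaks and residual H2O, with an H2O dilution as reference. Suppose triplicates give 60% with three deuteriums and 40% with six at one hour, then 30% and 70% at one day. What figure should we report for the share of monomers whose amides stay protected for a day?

I'm borrowing a method developed on proteins, so I should check what it assumes. It needs exposed amides to exchange quickly, the label to survive measurement, and labelled and unlabelled molecules to be detected alike. Near neutral pH, exposed amides should exchange in roughly seconds to minutes, far short of a day, and isotopic versions of one monomer should form sodium adducts equally well.

A protein also stays in one piece on dilution, whereas a fibre might dissolve at 5 µM. But wholesale dissolution would give six deuteriums well within the hour, and I still see 60% with three. A monomer that leaves and rejoins keeps its label, so it is correctly counted as having lost protection.

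Could the spray manufacture the three-deuterium species by back-exchange? It would have to strip exactly three labels from some molecules and none from others, and do so less at one day than at one hour. That is implausible, particularly as the labile hydroxyls evidently keep their deuterium in the six-deuterium species.

I would report about 30% of monomers as keeping all three amides protected for a day, at 5 µM in D2O at the incubation temperature, with the triplicate spread. The 50% obtained from 30/60 describes only the survival of those still protected at one hour.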